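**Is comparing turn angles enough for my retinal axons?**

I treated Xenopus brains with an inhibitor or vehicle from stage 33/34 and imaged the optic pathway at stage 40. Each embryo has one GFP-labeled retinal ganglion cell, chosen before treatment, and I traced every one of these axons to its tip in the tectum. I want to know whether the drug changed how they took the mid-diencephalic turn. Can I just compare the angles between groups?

A turn angle describes only axons that get past the turn. In a bulk-filled tract, that can conceal many axons stopped at the bend, which is why one checks for narrowing beyond it. You, however, followed every preselected axon individually into the tectum, so your angles leave none out.

Go ahead and compare them. Measure blind against fixed anatomical landmarks, use one value per embryo, account for clutch, and report the difference with a confidence interval. Tract width would tell you nothing with a single labeled axon.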